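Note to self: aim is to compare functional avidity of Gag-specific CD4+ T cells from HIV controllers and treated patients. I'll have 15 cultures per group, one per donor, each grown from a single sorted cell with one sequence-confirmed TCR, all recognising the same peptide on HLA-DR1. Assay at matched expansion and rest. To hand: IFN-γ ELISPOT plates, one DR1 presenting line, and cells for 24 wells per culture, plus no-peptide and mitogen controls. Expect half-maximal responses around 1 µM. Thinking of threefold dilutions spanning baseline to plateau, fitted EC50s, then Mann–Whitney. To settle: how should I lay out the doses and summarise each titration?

Twenty-four wells allow eight doses in triplicate or twelve in duplicate. With threefold steps, eight doses span about 2,200-fold, which is adequate if every midpoint is near 1 µM. Twelve span about 177,000-fold. Since differences in avidity are the point, and some clones may be much more sensitive than expected, the wider range is worth more than a third replicate. Neighbouring doses support one another in the fit anyway.

Could anything besides sensitivity shift the curves between controllers and treated patients? The peptide, restricting molecule and presenting line are shared, so presentation should be comparable. Expansion and rest are matched, which addresses differences in recent stimulation. In a mixed culture, the midpoint could reflect the proportions of several clonotypes, but each of these comes from one cell with one confirmed TCR. One culture per donor also makes the fifteen values in each group independent, although no single clone describes its donor's whole repertoire.

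What if one group has a larger fraction of cells able to secrete IFN-γ? That would raise the plateau, and would distort a summary such as the lowest dose giving a fixed number of spots. An EC50 measured against each culture's own plateau is insensitive to that scaling. At the usual clonal input of a few hundred cells per well, spots should remain countable, while the no-peptide and mitogen wells already reveal background and unresponsive cultures.

Does the test suit the resulting numbers? EC50s tend to be skewed, which Mann–Whitney tolerates, and each donor contributes only once. Nothing here calls for redesign.

Run twelve threefold dilutions in duplicate, from 100 µM down to about 0.6 nM, which puts four doses above the one nearest the expected midpoint. Fit a four-parameter logistic curve to each culture's spot counts against log concentration, summarise it by its log EC50, and compare the groups by Mann–Whitney as planned, reporting the fold difference with its confidence interval.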